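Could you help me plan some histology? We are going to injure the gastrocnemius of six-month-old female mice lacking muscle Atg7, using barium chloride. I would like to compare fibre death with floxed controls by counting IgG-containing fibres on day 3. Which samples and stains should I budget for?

Fibres stain for IgG when their membranes let it in from the surrounding fluid, which need not kill them. Three days after cardiotoxin, young male Atg16L1 hypomorphs show IgG and displaced dystrophin in most tibialis anterior fibres outside the lesion, while wild-types do not. By day 6, the region is IgG-negative with dystrophin back in place. That suggests survival, on visual evidence alone. Whether your model behaves similarly is an open question, so look first.

Stain whole sections from both groups for IgG and nuclei. Search beyond the lesion for positive fibres with normal dimensions and contours, peripheral nuclei and no inflammatory cells around them. Give these their own count, whatever their dystrophin looks like.

Budget for uninjured knockouts and a day-6 group. Full-sized, IgG-free fibres with peripheral nuclei and sarcolemmal dystrophin in that region favour survival. Small, centrally nucleated fibres above the uninjured knockout level favour replacement, which embryonic myosin should confirm.

If day 3 reveals no such outlying fibres, count conventionally. Otherwise, exclude them from necrosis when the region stays intact and include them when it is replaced.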